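In dual-recombinase cell ablation, mice can develop extra fibrosis even without the driver that picks out the target cells. This happens in mouse liver when Alb-DreERT2 and p16-CreERT2 control a Rosa26 diphtheria toxin receptor (DTR) allele with two stop cassettes. After four weeks of CCl4, tamoxifen and toxin, very mild fibrosis appears in zones 1 and 2, outside the usual pericentral injury. It occurs only in mice carrying both the broad Alb driver and the DTR allele, with or without the p16 driver.

The tempting control, which keeps the subset driver and DTR but omits the broad driver, lacks this background. Against that control alone, you would count the extra fibrosis as an effect of removing your target cells, which could shrink a benefit or make neutral ablation look harmful. In this system, ablation still reduces overall fibrosis at four weeks. Be alert whenever one driver covers a whole lineage, toxin is given for weeks, and your readout is tissue damage.

Every hepatocyte in which Dre removes the rox-flanked stop has only the lox-flanked stop left in front of DTR. A possible explanation for the fibrosis is that this remaining stop leaks, letting toxin injure non-target cells. Alternatively, Dre might occasionally remove the lox-flanked stop too.

To check your own system, put a few littermates carrying only the broad driver and DTR through the full tamoxifen and injury schedule, half with toxin and half with vehicle, beside toxin-treated mice lacking that driver. Score Sirius red staining blind and by zone, looking for extra fibrosis in the carriers.

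If you find it, the first thing to try is making broad-driver plus DTR littermates, given both tamoxifen and toxin, your main comparator. This genotype is also the first choice if you can afford only one control, because it is the control that shares the background, although its advantage is inferred rather than demonstrated. A workable fuller design includes both single-driver DTR controls and a control with both drivers but no DTR, all on identical injury, tamoxifen and toxin schedules.

The effect is known for this driver pair and allele in injured liver. It may or may not extend to other organs, other constructs or uninjured animals, so run the check there rather than assuming they are safe. Do the same for courses longer than four weeks, where the background might grow.

Plan your breeding to include broad-driver plus DTR littermates, and treat them exactly like the ablation group. If their background approaches the effect you expect and is worse with toxin than with vehicle, try less toxin, then recheck both fibrosis and target-cell clearance before the main experiment.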